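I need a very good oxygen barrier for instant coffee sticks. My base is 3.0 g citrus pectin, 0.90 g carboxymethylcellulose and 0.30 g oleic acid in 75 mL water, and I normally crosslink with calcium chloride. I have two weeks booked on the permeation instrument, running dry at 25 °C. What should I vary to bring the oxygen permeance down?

Most people would first add more calcium chloride. That can crack the film, and it ignores a useful variable: at the same calcium level, propionate or acetate keeps out dry oxygen better than chloride.

Dissolve 354 mg anhydrous calcium propionate, which is 1.9 mmol, in 25 mL water. Add it to your base at 75 °C with hard stirring, mix for 30 minutes and cool. Draw it down through a 1.2 mm gap and give it 18 hours at 40 °C. Expect up to double the viscosity and similar film strength.

The pH will rise by about a unit. Whether that causes the improvement is unsettled, so simply neutralizing your chloride mix might not reproduce it.

Experience with this swap is mixed across labs, so spend your booking on at least four independent propionate films and four with 1.9 mmol chloride. Compare permeance times thickness. If there is no separation, exclude pinholes, cracks, leaks and the instrument's floor before going back. If propionate is lower beyond the scatter, use it for the sticks.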